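Nanopore genotyping of single nuclei is meant to reveal which cells carry a mutation. Accepting every well-supported molecule, however, can yield too many mutants, even in lineages that should have none. Molecules spliced together during amplification, or misread cell labels, may be responsible.

Sequencing the virus in a mosquito's artificial bloodmeal is meant to measure starting diversity. Rare G-to-U changes, probably from oxidation, can pass quality filters and swell that figure. In both methods, convincing reads describe variants that the original material lacked.

**Exercise**

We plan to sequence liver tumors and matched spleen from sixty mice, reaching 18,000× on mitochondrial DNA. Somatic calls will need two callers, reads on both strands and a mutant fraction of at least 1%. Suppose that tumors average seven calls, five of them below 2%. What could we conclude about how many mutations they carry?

**Solution**

Here rare differences are harvested from an enormous number of normal observations, with no measure of how often normal material is miscalled. Under those conditions, a slight but consistent bias can generate most of the findings.

Unmutated positions correspond to the normal nuclei, and the calling rules to the quality filters that altered viral bases slip through. Seven could be a severalfold overcount, so we cannot infer a large reservoir of faint mutations. The bloodmeal suggests inspecting substitution types, though it cannot tell us which will be affected.

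In human tumors, calls at 1–5% can include artifacts despite great depth, two callers, a matched normal and support on both strands. Their mark is an unexplained T>G excess, which a check for oxidation alone would miss. In mice this is a suspicion to test. Compare the full spectrum at 1–2%, 2–3% and 3–5% with that above 5%, looking for rising transversions and fading strand bias. Unless the lower bins match, report the burden above 5% and label the rest unresolved.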